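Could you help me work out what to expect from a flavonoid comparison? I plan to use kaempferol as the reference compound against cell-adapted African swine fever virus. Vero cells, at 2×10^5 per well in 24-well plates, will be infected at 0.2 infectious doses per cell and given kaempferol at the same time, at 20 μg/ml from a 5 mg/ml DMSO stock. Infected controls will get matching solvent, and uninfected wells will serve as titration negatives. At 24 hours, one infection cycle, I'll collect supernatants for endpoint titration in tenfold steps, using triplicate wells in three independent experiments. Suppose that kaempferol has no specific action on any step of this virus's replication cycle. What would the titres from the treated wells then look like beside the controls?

Your dose is about 70 μM kaempferol, high enough to make one ask whether damaged cells might simply yield less virus. However, endpoint titration in tenfold steps resolves only about half a log, so you would need to lose roughly two thirds of the cells' productive capacity to see a drop. Kaempferol at this level may slow division, but damage on that scale is unlikely in an established Vero monolayer within 24 hours, and it would probably be visible under the microscope. The 0.4% DMSO is shared by the controls. Expect treated and control titres to be essentially the same, scattering within roughly half a log across your three experiments.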